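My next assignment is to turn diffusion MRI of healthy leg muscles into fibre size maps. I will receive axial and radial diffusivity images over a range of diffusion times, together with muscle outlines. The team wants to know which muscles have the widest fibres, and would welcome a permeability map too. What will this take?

The shortcut would be a random permeable barrier fit with free diffusivity, D0, equal to axial diffusivity (AD). But too large a D0 pushes diameter down and permeability up, and too small a value reverses that. I can't judge by appearance, since even random plausible parameters give lifelike numbers.

So I need regional radial curves first, fitted with D0, time scale τ and density ζ all floating. These give my D0/AD ratio and diameters, 2√(D0·τ)/ζ. Then I'll repeat the fits with D0 held at AD, at that ratio and under it. The free fits stay in the comparison because each muscle's D0 error could differ.

For maps, I can use dictionary matching at my ratio, bounding τ so it doesn't run upward. The 350–750 ms window isn't established for every protocol, so I'll check it against my cohort's average. Smoother maps won't mean truer sizes. A permeability map would then mostly redraw AD, and releasing τ wouldn't rescue it.

I'll give the team only those muscle rankings that survive every fit, with their dependence on D0, and make no physiological claim about permeability.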